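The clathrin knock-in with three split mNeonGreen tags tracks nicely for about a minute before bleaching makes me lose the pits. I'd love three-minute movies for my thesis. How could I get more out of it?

Spread the same light dose over three minutes by taking fewer, dimmer frames. Most productive pits last about 30 to 120 seconds, so a frame every two seconds usually tracks them well. If you now image once a second, that change plus a one-third cut in laser power gets you to roughly three minutes, though you will miss some brief abortive events.

Use TIRF if you can, starting with 100 to 200 ms exposures at low power. Have the camera trigger the laser so that it is off between frames, find cells in transmitted light, and use hardware autofocus. Binning 2 by 2 helps if your pixels are around 65 nm or smaller at the sample.

Next, lower the background so that dimmer pits stay detectable. Image in FluoroBrite or a similar medium, and try cmeAnalysis, which is built to detect faint pits. Measure intensities on the raw frames, since bleach correction cannot recover lost signal. Sorting for higher 1-10 expression can also help if some tags are unfilled.

If you need both fast frames and long movies, a HaloTag knock-in labeled with JFX650 is the stronger fallback, but I doubt you will need it. Before collecting the thesis set, check that pit initiation rates match in the first and last minute, since a drop suggests missed pits or light damage.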